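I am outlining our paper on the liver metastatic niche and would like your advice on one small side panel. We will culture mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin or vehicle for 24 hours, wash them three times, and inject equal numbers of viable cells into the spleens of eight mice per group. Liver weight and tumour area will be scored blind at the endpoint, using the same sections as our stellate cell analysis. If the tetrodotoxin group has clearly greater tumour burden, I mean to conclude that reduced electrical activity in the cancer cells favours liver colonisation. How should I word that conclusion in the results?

The treatment takes place in the dish, whereas colonisation takes place after the drug has been removed. The wording therefore depends on what can be inferred about the cells when they reach the liver.

Several ordinary explanations are already reasonably controlled. Injecting equal viable numbers accounts for killing or slowed division during culture, three washes make a meaningful dose to the mouse unlikely, and blind scoring limits observer bias. Eight mice per group can support a clear difference in a side panel, and sharing sections with the stellate cell analysis does not favour either group. At 1 µM, tetrodotoxin is also selective enough to implicate sensitive voltage-gated sodium channels.

The direction of the electrical change is harder to establish. Tetrodotoxin block is reversible, so the washes that protect the host also release the channels. Moreover, excitable cells can compensate for a day of silencing by increasing their excitability, and neuroendocrine cancer cells may do the same. The treated cells could therefore arrive firing normally, or even more than controls. Greater burden could reflect a lasting consequence of the earlier silence, but it could also reflect rebound activity that promotes colonisation, which is nearly the opposite of the intended conclusion. Liver weight and tumour area would look the same in both cases, and neither separates initial seeding from later growth.

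If burden is clearly greater, write: “Pretreatment with tetrodotoxin for 24 hours, followed by washout, increased liver tumour burden after intrasplenic injection. Activity after washout was not measured, and rebound hyperexcitability cannot be excluded.” Leave out the claim that reduced electrical activity favours colonisation. Rebound is a plausible but unproven risk, while the pretreatment effect could be stated with confidence.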